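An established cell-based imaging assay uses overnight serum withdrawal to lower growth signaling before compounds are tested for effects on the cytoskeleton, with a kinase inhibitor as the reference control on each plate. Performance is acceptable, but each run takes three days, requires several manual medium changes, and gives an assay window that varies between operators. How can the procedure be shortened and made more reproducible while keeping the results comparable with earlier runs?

Replace the overnight withdrawal with a short, timed one, and bridge it to the existing method. Growth signaling often falls substantially within two to four hours, so you can seed on day one, then starve, treat and fix on day two.

First compare 2, 4 and 6 hours with overnight withdrawal, using vehicle and the reference inhibitor. Choose the shortest time that preserves baseline morphology and the assay window, since the cytoskeleton may settle more slowly than phospho-ERK or phospho-Akt. Increase seeding to match the old confluence at treatment.

Residual serum and cell density are the likeliest sources of operator variation. Use one rinse and one refill with warm medium at a fixed aspiration height, ideally automated, then add compounds and fixative as concentrates. Seed from one cell bank, and let plates settle for 30 minutes at room temperature to reduce edge effects.

Run both protocols side by side on three occasions with at least two operators, including a full reference curve and 10 to 20 previously tested compounds. Set criteria beforehand, such as Z′ of at least 0.5, potencies within twofold to threefold and preserved ranking. Normalize to plate controls, but track raw values too.

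If short withdrawal fails, try seeding directly in 0.5 to 1% serum on coated plates. If that also changes the pharmacology, keep overnight withdrawal with the standardized handling.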